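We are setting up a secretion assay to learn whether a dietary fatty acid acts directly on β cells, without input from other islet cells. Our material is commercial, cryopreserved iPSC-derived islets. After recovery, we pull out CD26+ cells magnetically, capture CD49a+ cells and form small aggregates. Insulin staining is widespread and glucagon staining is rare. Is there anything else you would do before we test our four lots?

Neither of your bead steps is designed to remove δ cells, and neither of your stains identifies them. They can accompany β cells into the CD49a+ fraction at levels approaching a fifth of the cells. Because their somatostatin suppresses insulin secretion, a fatty acid acting on them could appear to act directly on β cells. Reports of this carryover are mixed, and your supplier's cells may behave differently, so measure it in all four lots.

Begin with the step that matters most, which is staining freshly sorted cells for insulin and somatostatin, with DAPI. Switching from glucagon to SLC18A1 or NKX6.1 would leave the same gap. Do this at low density before aggregation, when overlapping neighbors are less likely to look double-positive.

Score several hundred cells from each lot. Treat insulin alone as presumptive β, somatostatin alone as δ, both as polyhormonal and neither as other. Express every category as a proportion p of all n DAPI+ cells, with a 95% counting uncertainty of about ±1.96 × √(p(1−p)/n). The first two proportions are your estimated purity and carryover.

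During the same sort, save RNA from the CD26+ cells, the CD49a+ cells and the flow-through. Assay INS, GCG and SST by qPCR. Finding the most SST in the CD49a+ sample supports co-capture, even when INS is strongly enriched. If GCG remains abundant or many cells are unstained, examine a second aliquot for glucagon and SLC18A1.

If you find appreciable carryover, call the aggregates β-enriched with δ cells and withhold the claim of direct action. Check that treated and control aggregates have similar δ content. Adjust for it statistically only if replication allows, as four lots give little room. Lastly, co-stain any proposed receptor with insulin and with somatostatin to see which cells carry it.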